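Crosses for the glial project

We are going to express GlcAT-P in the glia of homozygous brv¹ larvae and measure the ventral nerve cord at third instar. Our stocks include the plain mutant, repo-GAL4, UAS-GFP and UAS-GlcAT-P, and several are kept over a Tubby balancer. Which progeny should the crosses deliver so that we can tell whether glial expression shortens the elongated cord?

1. Above all, produce homozygous mutants with one copy of repo-GAL4 and UAS-GFP but no rescue transgene. Their mean cord length, D, is the baseline. A repo-GAL4 chromosome can make the brv¹ cord nearly half as long again, so substantial shortening could vanish in a comparison with plain mutants.
2. Produce the same genotype plus UAS-GlcAT-P, giving R. Take the driver chromosome and reporter from the same stocks, so that both groups share whatever worsens the phenotype.
3. Raise wild type to the same stage, giving W, to define normal length.
4. Collect mutants with UAS-GlcAT-P alone, since these reveal leaky expression.
5. Exclude Tubby larvae from every group, because Tb¹ reduces cord elongation in the mutant.
6. Calculate the shortening, D − R, with its confidence interval, and divide by D − W for the fraction rescued.
7. Word the conclusion to fit the comparison, since a partial rescue might only undo the driver's contribution. If the interval lies above zero, record that the transgene shortens the cord in mutants carrying this driver.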